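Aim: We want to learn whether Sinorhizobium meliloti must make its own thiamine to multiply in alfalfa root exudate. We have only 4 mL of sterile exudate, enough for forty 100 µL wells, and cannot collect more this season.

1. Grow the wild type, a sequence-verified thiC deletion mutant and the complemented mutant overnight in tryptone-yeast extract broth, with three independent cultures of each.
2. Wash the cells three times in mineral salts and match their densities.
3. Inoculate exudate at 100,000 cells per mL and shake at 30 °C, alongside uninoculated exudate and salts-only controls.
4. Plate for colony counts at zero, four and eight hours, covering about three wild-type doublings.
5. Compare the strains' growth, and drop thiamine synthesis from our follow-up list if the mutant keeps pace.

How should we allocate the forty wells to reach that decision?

Yeast extract is rich in thiamine, so the mutant will enter the exudate already stocked with it. Three washes should remove what is in the broth, but will leave the thiamine pyrophosphate inside the cells. Three doublings dilute that store only eightfold, and I think there is a substantial risk that the mutant would keep pace for eight hours even if the exudate supplied nothing. That is exactly the result that would remove the pathway from the list.

I am not worried about the strain's identity or secondary mutations, given the sequencing and complementation. Colony counts also suit this low density. But the salts-only control cannot expose stored thiamine, because without a carbon source none of the strains should grow much. More replicates would only measure the same ambiguous result more precisely.

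Simply incubating longer might not help either, since I do not know how many doublings this exudate can support before carbon runs out. Transfers into fresh exudate would keep diluting the inherited store while holding the population near the intended density.

I would therefore use the wells for three successive passages, diluting about sixteenfold after every four wild-type doublings and counting colonies from small samples at each transfer. Twelve doublings would dilute the original store about four thousandfold. Three strains, each with three cultures and three passages, take 27 wells. Another nine carry the three mutant cultures through exudate with added thiamine, to show that any defect can be rescued. Three serve as uninoculated controls, leaving one well's volume for pipetting loss.

Before opening the exudate, I would run the same schedule in thiamine-free defined medium with a carbon source and biotin, with and without added thiamine. This shows when the unsupplemented mutant actually stops. If it lasts beyond the first passage, I would pregrow all strains in that medium to run the store down.

If the mutant stalls in defined medium but keeps pace through the last exudate passage, I would be comfortable dropping the need for ThiC-dependent synthesis under these conditions.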